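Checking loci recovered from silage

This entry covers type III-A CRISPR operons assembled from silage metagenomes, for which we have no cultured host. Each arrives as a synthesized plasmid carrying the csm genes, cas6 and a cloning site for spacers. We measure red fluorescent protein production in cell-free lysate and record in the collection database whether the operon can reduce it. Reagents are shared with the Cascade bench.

1. Clone several spacers against the early reporter transcript, because late targets can conceal activity. Avoid target flanks that pair with the crRNA tag, as these prevent Cas10 activation.
2. Prepare nontargeting, template-strand and lysate-only controls. They establish full expression, RNA specificity and background, respectively.
3. **Add all plasmids to the lysate together**, using 1 nM operon plasmid and 0.5 nM reporter. This step matters most. The advance incubation that improves Cascade assays can remove the Csm effect entirely, putting a false negative in our database.
4. Read immediately and for 16 hours at 29°C to capture the whole reaction.
5. Subtract background from the endpoints and divide targeting by nontargeting, so that one means no repression. Run three independent experiments to check consistency.
6. Enter negatives as inconclusive, since working operons can fail here. If the reporter went in late, correct that first, then try different early spacers.
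7. Before changing the timing, test a successful spacer with and without the delay, each against a matched nontargeting control. Our defaults have little evidence behind them and may not suit distant systems.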